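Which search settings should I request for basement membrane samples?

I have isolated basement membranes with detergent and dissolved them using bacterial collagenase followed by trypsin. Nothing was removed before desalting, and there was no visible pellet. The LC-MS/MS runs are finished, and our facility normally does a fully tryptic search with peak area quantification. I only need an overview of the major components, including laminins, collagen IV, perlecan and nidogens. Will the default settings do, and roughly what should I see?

Most people would first try a relaxed enzyme search, assuming that collagen IV will otherwise sink below perlecan and the nidogens. You can keep the defaults. Although they miss the chopped-up helix, collagen IV should still be one of your biggest signals, because you kept the whole digest. Its NC1 domains survive collagenase and are thought to provide intense tryptic peptides. That mechanism is unconfirmed, so look at where your best peptides fall.

Filter out cellular contaminants, then take 100 × each protein's area / the area of all matrix proteins. Add up the chains within each family, keeping the individual values too.

For retinal vessels, think of roughly 15 to 20 percent for collagen IV, several times nidogen 1 and often behind total laminin. This is a thinly supported guide to signal, and your tissue may differ.

As a quick test, α1 divided by α2 should come out around two, with leeway based on your replicates. Should collagen IV look minor, check NC1 intensities and examine any leftover digest microscopically for fragments before accepting the result.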